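One stretch of a bacterial small RNA can pair with two sites on a messenger. Mutate it to test one contact and both break. Repair only the favoured site and repression may stay lost, so a real interaction gets rejected.

I also read about depleting Sec22b in dendritic cells to stop deliveries from the endoplasmic reticulum. A class of endosomes that helps antigen presentation can nearly vanish too, possibly through misrouting, so the intended route may get undue credit. In both cases, the part being altered has a second job that nobody is watching.

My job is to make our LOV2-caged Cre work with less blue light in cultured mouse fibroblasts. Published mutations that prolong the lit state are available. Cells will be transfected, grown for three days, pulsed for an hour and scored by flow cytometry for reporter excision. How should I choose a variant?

I would be altering a compact domain for one of its jobs, too. Recovery corresponds to the favoured RNA site or the delivery route. The unwatched job is holding Cre inactive, which may depend on the same residues, though that explanation is untested. Unlike my two examples, damage here could look like success. Three days of irreversible dark excision would raise the score, and I would call it sensitivity. Nor can I repair it with a matching mutation, as with RNA, so I need to screen.

In yeast, recovery mutations in either direction can make LOV2–Cre leak. Other labs' findings vary, so for fibroblasts this is a suspicion to test. I'll build several variants, expecting higher background, and run each beside the parent, lit and unlit, for equal times. I'll report the dark fraction separately and calculate induction as (light − dark)/(ceiling − dark), with a measured ceiling. Only tight, responsive variants will go on to trials with longer dark gaps, because the fusion's lifetime may change far less than the isolated domain's.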